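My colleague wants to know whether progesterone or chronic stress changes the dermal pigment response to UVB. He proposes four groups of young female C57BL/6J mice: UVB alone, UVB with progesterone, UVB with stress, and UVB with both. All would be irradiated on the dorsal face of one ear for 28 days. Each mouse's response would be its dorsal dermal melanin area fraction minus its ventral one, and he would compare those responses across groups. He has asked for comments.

Each of his scores would come from two changes. Repeated UVB raises dermal melanin on the exposed face of these ears, while the shaded face drops below unirradiated levels, both with UVB alone and with progesterone and stress added. His subtraction counts both as gain, and a group difference could come from either face.

He should give each treatment a matched, unirradiated counterpart with the same depilation and anaesthesia. The shielded ear cannot serve as an untreated control, because it darkens in mice given progesterone and stress. Scoring dermis and epidermis separately, he should compare each face and the two-face total with the counterpart group, then test whether those UVB effects differ between treatments.

Is that certain to work? He can rely on it to remove the exaggeration, because UVB cannot shift a reference in mice that never receive it. It does not guarantee a clear answer about net dermal gain, since noise can hide a real rise in the total. I recommend adding the unirradiated groups and making the exposed-face comparison his primary outcome.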